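It is easy to read a correct Southern blot and a correct sequence as proof that a mouse gene was cleanly replaced. A large duplication can pass both while retaining a normal copy beside the mutant one. Both examine only local structure, and the other chromosome supplies normal sequence regardless. Methods with a common blind spot cannot vouch for each other.

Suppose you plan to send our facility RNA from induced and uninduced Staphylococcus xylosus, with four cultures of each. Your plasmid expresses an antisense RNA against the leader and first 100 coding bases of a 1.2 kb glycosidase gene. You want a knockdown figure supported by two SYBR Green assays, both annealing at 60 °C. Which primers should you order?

These assays also see only their own neighbourhoods, so a change outside both leaves them in reassuring agreement. Two downstream amplicons would correspond to the blot and the sequence, and a break at the antisense site to the unseen duplication. Your knockdown figure would come out too small.

The binding site can lose nearly all its signal while the rest of the message hardly changes, possibly because cleavage leaves it behind. This is not seen in every laboratory, and we ask you to test for it.

Order a primary pair with one primer inside the targeted region, at roughly +10 to +30, and one outside, at roughly +160 to +200. This measures the site without amplifying the antisense or its plasmid. Send chromosome-free plasmid so that we can confirm specificity. Order the second pair for +250 to +370, and we will report the two separately to show whether any loss is local.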